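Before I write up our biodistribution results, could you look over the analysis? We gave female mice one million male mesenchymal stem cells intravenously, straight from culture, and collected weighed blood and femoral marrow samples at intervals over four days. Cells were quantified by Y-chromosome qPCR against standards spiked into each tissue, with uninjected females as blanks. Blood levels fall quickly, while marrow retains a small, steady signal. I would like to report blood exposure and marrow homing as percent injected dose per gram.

A hasty reading would dismiss your marrow signal as escaped label and so understate homing. That concern belongs to cells loaded with ⁸⁹Zr-oxine or ⁶⁸Ga-oxine, which release metal into blood and bone as they die. Those experiments call for deferoxamine or deferiprone, respectively, before injection and throughout imaging. You measured donor DNA from unlabeled cells, so there is no radiometal to chelate, and the standard analysis applies.

1. Confirm that the female blanks are negative, and establish the quantification limit in each tissue.
2. Convert each result to donor cells using the matching standard curve, scale for the fraction of the sample assayed, and divide by sample mass.
3. Calculate percent injected dose per gram as 100 × cells per gram ÷ 1,000,000.
4. Integrate the blood curve by the trapezoidal rule, stating how you handled values below the limit.
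5. Plot marrow values for individual mice at each time.

Report the steady marrow signal as retained donor cell equivalents, since DNA alone does not establish that the cells are alive.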